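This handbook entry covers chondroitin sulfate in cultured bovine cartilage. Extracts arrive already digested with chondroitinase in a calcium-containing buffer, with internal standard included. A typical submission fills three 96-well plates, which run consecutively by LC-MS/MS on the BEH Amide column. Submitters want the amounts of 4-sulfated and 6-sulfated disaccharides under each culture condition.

Most people would simply heat the digests and use whichever filter plate is nearest. That removes enzyme activity but leaves free calcium, which is suspected of rapidly degrading this column's separation until isomers merge. Treat all wells, including standards and blanks, as follows.

1. Bring finished digests to 2.5 mM EDTA to protect the column, using one volume of 50 mM stock per 19 volumes of digest. Confirm that this exceeds calcium and magnesium from buffer and tissue together.
2. Seal and hold at 95 °C for 10 minutes to inactivate the enzyme.
3. Pellet debris at 3,400 × g for 5 minutes, then repeat the spin to pass the supernatant through 30 kDa regenerated cellulose. Polyethersulfone and polypropylene plates can contaminate spectra with PEG-like polymers.
4. Combine with an equal volume of acetonitrile in glass inserts to suit HILIC injection.
5. Inject a cartilage pool regularly and record its isomer resolution. The protective effect rests on one laboratory's experience, and cartilage needs its own validation.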